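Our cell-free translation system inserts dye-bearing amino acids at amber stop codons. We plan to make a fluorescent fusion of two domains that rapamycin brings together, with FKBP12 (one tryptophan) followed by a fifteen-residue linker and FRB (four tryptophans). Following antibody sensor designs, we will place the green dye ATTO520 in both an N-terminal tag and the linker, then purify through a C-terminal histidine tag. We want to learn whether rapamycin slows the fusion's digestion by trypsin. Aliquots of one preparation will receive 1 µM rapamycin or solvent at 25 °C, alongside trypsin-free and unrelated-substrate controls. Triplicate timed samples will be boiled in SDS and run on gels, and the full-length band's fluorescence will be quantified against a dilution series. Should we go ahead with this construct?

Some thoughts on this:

ATTO520 is quenched by contact with tryptophan, and two copies can also quench each other by stacking. With five tryptophans and two dyes on one chain, rapamycin could well change this fusion's brightness just by bringing the domains together. In a cuvette, that would be hard to separate from digestion. Here, though, fluorescence is read after boiling in SDS and electrophoresis, which unfolds both domains and releases the noncovalently bound drug. Full-length chains from either treatment are then the same molecule in the same environment. Any residual quenching applies equally to both, and the dilution series ties intensity to amount.

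Two amber codons also mean that many chains may terminate early. Those lack the C-terminal histidine tag, so purification should remove them, and any carried along would run below the full-length band. Yield may be modest, but fluorescent gels need little protein. If labeling is uneven, splitting one preparation gives both treatments the same mixture.

Could the dyes keep rapamycin from binding? They sit in the tag and linker, outside the binding pockets. FKBP12 binds rapamycin with roughly nanomolar affinity or better, and tethering FRB nearby favors closure, so even a tenfold penalty would leave 1 µM ample at the low protein concentrations this detection allows. The flexible segments might be cut regardless of closure if they contain lysine or arginine, but that would be a true property of the fusion, whose digestion is the question being asked.

That leaves apparent protection arising from something other than binding. If rapamycin inhibited trypsin itself, the unrelated substrate would also be digested more slowly. If it changed sticking to tubes or protein recovery, the trypsin-free samples would show it. Solvent is matched, and triplicate time courses will show whether a rate difference exceeds pipetting and loading scatter.

I am confident that a slower loss of the full-length band, with those controls unchanged, would mean slower digestion. Go ahead with the construct as planned.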